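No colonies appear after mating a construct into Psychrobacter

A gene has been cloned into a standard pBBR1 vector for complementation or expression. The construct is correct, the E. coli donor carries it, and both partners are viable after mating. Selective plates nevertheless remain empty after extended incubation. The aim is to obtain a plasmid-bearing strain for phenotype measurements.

A transconjugant count reflects both DNA delivery and plasmid maintenance. Empty plates can therefore mean that pBBR1 arrived but could not replicate, in which case further matings will not help.

Switch to a native-replicon shuttle, or add a Psychrobacter plasmid's replication module to the backbone. Compare the empty shuttle with the empty original in your recipient. Growth with the shuttle alone points to replication. Confirm plasmid integrity and retention before moving your insert.

Do run this comparison, because the evidence is limited, laboratories differ, and unmodified pBBR1MCS-2 works for complementation in at least one strain.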